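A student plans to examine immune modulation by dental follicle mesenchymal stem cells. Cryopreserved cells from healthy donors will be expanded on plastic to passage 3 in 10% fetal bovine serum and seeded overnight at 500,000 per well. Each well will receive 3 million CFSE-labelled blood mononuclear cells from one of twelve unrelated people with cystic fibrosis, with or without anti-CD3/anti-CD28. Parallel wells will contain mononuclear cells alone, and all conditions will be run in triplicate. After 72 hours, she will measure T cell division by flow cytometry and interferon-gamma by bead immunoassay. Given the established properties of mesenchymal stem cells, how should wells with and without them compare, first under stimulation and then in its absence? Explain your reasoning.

The useful starting point is that mesenchymal stem cells become strongly suppressive when inflammation prompts them. Interferon-gamma and TNF from activated lymphocytes induce indoleamine 2,3-dioxygenase, prostaglandin E2 and PD-L1, which restrain T cells. One stem cell per six mononuclear cells is a suitable ratio, and cystic fibrosis gives no clear reason for this feedback to fail. Expansion after thawing also allows recovery from freezing, while CFSE and antibody exposure are matched between wells.

You might wonder whether donor leukocytes in the stem cell cultures could release cytokines or provoke an allogeneic response. That would need an appreciable surviving population, particularly of antigen-presenting cells. Macrophages do stick to plastic, but they barely divide and should be heavily diluted by passage 3. A routine CD45 and CD14 stain is enough to confirm this.

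The stem cells also bring foreign HLA and bovine proteins picked up from the serum, either of which could stimulate resting T cells. However, they have little costimulatory capacity, few T cells recognise these antigens, and 72 hours is early for such a response to produce much division. Any effect should be small beside that of anti-CD3/anti-CD28.

Finally, 3.5 million cells could exhaust a small volume of medium and mimic suppression. The stem cells add only a sixth to the cell count, although they are metabolically larger, so this should be secondary if the wells have ample medium and viability stays comparable.

Under stimulation, expect fewer dividing T cells, fewer divisions and less interferon-gamma with stem cells than without them, to a degree that varies between donors. Without stimulation, expect both sets of wells to remain near baseline, because there is little activity to suppress. Slightly better lymphocyte survival or a small rise in background activation with stem cells would be compatible with that picture.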